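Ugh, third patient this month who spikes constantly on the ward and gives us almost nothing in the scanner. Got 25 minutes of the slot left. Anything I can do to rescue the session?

Your best bet is to let them fall asleep. Ward spiking is often driven by drowsiness, and the scanner keeps people alert.

1. Spend one minute fixing any discomfort, dim the lights, and tell them to close their eyes and doze. Then stay off the intercom.
2. Run BOLD continuously for about 20 minutes, since stops and starts wake people. Use an existing T1 if you can.
3. While it runs, view the EEG in the ward montage and check the channels where they usually spike. If those are noisy, the spikes may just be hidden, and offline correction often recovers them. A clean trace with waking alpha points to alertness.

Keep recording even if you see nothing. Afterwards, you can average the ward spikes into a voltage map, correlate it with the in-scanner scalp EEG over time, and use that as your regressor. This sometimes localises without visible spikes, though it deserves more caution. An empty map from a few events is inconclusive.

With three in a month, check whether their ward spikes were mostly during sleep, and whether medication was restarted or a rescue benzodiazepine given before scanning. Next time, book after lunch, skip caffeine, and record ten minutes outside the scanner for comparison. Leave sleep restriction or medication changes to the treating neurologist, since both raise seizure risk.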